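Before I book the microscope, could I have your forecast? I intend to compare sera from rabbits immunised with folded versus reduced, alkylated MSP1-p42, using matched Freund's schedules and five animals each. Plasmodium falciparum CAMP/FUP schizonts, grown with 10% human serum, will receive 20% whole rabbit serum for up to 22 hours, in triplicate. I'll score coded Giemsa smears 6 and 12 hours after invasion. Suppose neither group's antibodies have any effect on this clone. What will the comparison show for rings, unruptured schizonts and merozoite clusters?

Let's ask what differs between our two sets of wells once we remove any antibody effect on the parasite. Both receive 20% serum from rabbits given the same adjuvant schedule, and only the antigen's folding differs.

We might worry that whole rabbit serum brings complement and natural antibodies against human red cells, which can cause clumping or lysis and reduce ring counts. To create a group difference, though, these would have to track antigen folding, and we have no reason to expect that. The same goes for Freund's-induced inflammation. Damage severe enough to leave nothing to score is possible but less likely than a shared background effect.

We might also mistake freshly released merozoites around residual pigment for antibody-trapped clusters. That would need to happen more in one group, which is unlikely with matched timing and coded smears.

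So we should expect no systematic difference in any of the three counts. Both groups should show similar numbers of rings at 6 hours, with similar or slightly higher numbers at 12 hours. Unruptured schizonts should be few and declining, and merozoite clusters should be occasional and equally frequent. Absolute invasion may fall below that in human serum alone, but our comparison stands.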